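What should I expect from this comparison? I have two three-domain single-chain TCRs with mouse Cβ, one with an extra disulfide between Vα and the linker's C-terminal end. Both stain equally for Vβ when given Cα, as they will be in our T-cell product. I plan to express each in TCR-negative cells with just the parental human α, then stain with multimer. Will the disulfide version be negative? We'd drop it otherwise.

Best answer: Poor expression of the modified version is the obvious concern, but your matched Vβ staining rules that out.

Notice that your test leaves each component only one possible partner. With nothing to outcompete it, even an unfavourable complex can build up to impressive levels. Your α has no β available, and your receptor has no Cα, so expect both versions to stain. The disulfide can reduce Vα replacement, but it doesn't stop the receptor from borrowing the α chain's constant domain and binding with its own variable domains. You could end up discarding a real improvement.

Lone α chains rescue these constructs almost universally, so judge them with competitors present and a readout specific to replacement. Put the same silencing CDR3α point mutation into both, and check that with Cα they reach the surface without binding multimer. Add intact parental α, then Cα and a full-length, nonparental β from a different Vβ family. Binding can now return only if the parental Vα takes over. A working disulfide should reduce that restored binding. Base your decision on what survives competition, and confirm it in primary T cells against silenced receptor plus Cα.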